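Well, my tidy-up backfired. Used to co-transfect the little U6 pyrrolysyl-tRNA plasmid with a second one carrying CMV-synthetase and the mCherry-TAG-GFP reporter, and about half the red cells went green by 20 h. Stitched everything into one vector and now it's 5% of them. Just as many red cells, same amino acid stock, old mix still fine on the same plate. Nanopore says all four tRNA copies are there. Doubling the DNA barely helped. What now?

Go back to two plasmids, because the merged vector is probably making too little tRNA. A strong Pol II cassette can sharply cut Pol III output from the same plasmid, even with a perfect sequence and normal mCherry. Doubling the DNA leaves both that context and the ratio of tRNA to reporter unchanged.

There are three causes I'd consider, in this order.

1. The Pol II units are suppressing U6. The mechanism is unsettled, but flipping the array is unlikely to help, so keep it on its own plasmid.

2. You've lost tRNA dosage. At equal mass, the little plasmid supplied several arrays per reporter, and now there is one. Add more copies or keep supplementing it.

3. Synthetase expression fell, particularly if you changed its promoter or position. Restore the original cassette arrangement.

On one plate, test the merged vector with promoterless filler, with the little tRNA plasmid, and with a synthetase plasmid. Alongside, run the old pair at both the usual ratio and 1:1 molar, keeping total DNA constant. Compare green to red ratios at matched mCherry brightness at 20 and 44 hours. Score the percentage of green cells too, since the remaining positives can look normally bright.

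Rescue by tRNA confirms the shortage. If the equimolar pair works well, context is to blame, whereas a similar drop points to dosage. Rescue by synthetase implicates the third cause.

I'd only rebuild if you really need one vector. In that case, test weaker Pol II promoters against the old mix, and grow it in a recombination-deficient strain at 30 °C to protect the repeats.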